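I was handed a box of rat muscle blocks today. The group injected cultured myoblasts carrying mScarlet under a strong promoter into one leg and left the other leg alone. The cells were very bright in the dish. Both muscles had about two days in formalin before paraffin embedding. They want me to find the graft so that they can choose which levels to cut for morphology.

My reflex is to book two days for immunostaining, but cells this full of protein might need only a remnant of their fluorescence to show. I can find out in an hour, provided I look before any heat retrieval.

I'll cut 5 μm sections from both legs and keep the adjacent ones. After just melting the wax at about 60°C, I'll run 3-minute baths of xylene twice, 95% ethanol, 75% ethanol and distilled water. Then I'll mount in aqueous DAPI antifade and image right away, keeping the brightest red cells just unsaturated and the settings equal for both legs.

Muscle has plenty of background. I want cell outlines clearly brighter than the uninjected side, and I'll distrust anything that also shines green.

I know mScarlet can survive in mouse lung, but experience elsewhere is mixed and muscle may differ. I'll check by immunostaining a neighbor from a block known to contain graft. Dark or doubtful levels also get antibody before I call them empty.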